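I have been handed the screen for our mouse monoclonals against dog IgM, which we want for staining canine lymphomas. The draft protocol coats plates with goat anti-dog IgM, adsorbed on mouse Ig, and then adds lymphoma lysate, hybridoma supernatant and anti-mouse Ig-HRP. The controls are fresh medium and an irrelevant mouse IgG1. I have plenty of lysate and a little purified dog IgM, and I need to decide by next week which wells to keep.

What else could hold a mouse antibody on this plate? The goat coat could. Mouse Ig adsorbents are mostly IgG, so antibodies to epitopes shared by dog and mouse μ chains may remain. Every IgM secretor could then look like a hit while both my controls stayed blank.

I am extrapolating from limited evidence with human IgM, so I will first test our lot with irrelevant mouse IgM at a supernatant-like concentration. A signal that needs the coat but no lysate means cross-capture.

The main change is a parallel screen with protein G-HRP, which ignores IgM. I must order F(ab')2 capture antibody for it, since protein G would bind an intact goat coat. Irrelevant IgM and lysate alone should read at background, and a known mouse IgG against dog IgM should stay positive.

I will keep the original conjugate too, because protein G can miss weak IgG hits. After isotyping, I will advance lysate-dependent IgG wells to purified antigen and to IgM-positive and IgM-negative cells. Any IgM clones I want must prove themselves on directly coated dog IgM.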